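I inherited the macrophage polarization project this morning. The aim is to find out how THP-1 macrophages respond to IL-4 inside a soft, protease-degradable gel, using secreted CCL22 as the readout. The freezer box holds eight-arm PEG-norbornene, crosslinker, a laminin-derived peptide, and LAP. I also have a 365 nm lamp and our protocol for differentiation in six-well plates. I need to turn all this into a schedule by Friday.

My first decision is what state the cells should be in when the lamp comes on. Using our plate protocol first would give me a uniform population, but those macrophages might not survive encapsulation. Monocytes tend to cope better, so PMA belongs after casting.

I will suspend untreated cells at 5 million/mL in PBS precursor containing 7 mM norbornene groups, 5 mM crosslinker thiols, 2 mM adhesion peptide, and 2 mM LAP. Each thin 25 µL gel gets two minutes at 10 mW/cm². It then spends 72 hours in 500 µL of RPMI with 10% serum and 200 nM PMA. After two washes, I can add IL-4 in PMA-free medium.

I need spare gels for live/dead stacks on days 1, 3, and 7, and for CD11b and CD68 staining. Gels without PMA and macrophages from our plates will be my references. I will report CCL22 per viable cell.

Labs do not all agree about the effect of order, so my first run will include a few gels of pre-differentiated cells to check survival here.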